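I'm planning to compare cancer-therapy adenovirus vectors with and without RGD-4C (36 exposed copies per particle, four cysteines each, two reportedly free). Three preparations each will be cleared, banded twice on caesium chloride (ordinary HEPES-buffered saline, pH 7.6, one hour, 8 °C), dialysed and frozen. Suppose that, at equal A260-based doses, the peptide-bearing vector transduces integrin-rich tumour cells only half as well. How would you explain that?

Caesium chloride banding was established for ordinary adenovirus capsids, and relies on particles staying separate when densely packed. This vector carries a reported 72 free surface thiols per particle. Banding concentrates it in air-exposed buffer at pH 7.6 without reductant, allowing disulfides to form between particles. Cold and short spins slow oxidation, but very few bridges are needed to make a clump, and they survive dialysis and freezing.

A260 still counts the DNA in clumps, and scattering can inflate the reading. Equal nominal doses would therefore contain fewer independent infectious units. Losing half is quite plausible, and all three preparations would share the defect.

Alternatively, the insert might impair fibre function or entry. That is possible, but RGD-4C normally maintains or improves entry into integrin-rich cells, making it the weaker explanation.

The likeliest cause is aggregation during purification, so the result would not show poorer targeting. Particle size should be checked by light scattering or electron microscopy, and transduction compared before and after banding at equal encapsidated genome doses. Both vectors can then be purified on iodixanol and checked for single particles. Dispersal by TCEP would implicate disulfides, although reduction can also open the peptide's intended ring.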